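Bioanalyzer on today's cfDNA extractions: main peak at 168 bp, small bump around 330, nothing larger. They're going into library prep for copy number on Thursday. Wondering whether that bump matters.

That bump is normal, so go ahead on Thursday. The 168 bp peak is DNA wrapped around one nucleosome plus its linker, and the bump at about 330 bp is the two-nucleosome fragment seen in most good cfDNA preps. It won't harm copy number calling. The thing to worry about would be high molecular weight DNA from lysed white cells, which dilutes the tumor signal, and your traces show no sign of that.

For the library prep:

- Quantify by Qubit high sensitivity and use a similar input across samples. Around 5 to 10 ng is comfortable for shallow WGS, and 1 to 2 ng usually works with a few extra PCR cycles.
- Skip fragmentation, including any enzymatic step built into the kit, because the DNA is already the right size.
- Don't size select to remove the bump. Use the kit's cfDNA bead ratios so that you keep the short fragments, which are enriched for tumor DNA.
- Keep the extracts in low-bind tubes, at 4 °C if Thursday is only a day or two away and otherwise at −20 °C.

With full-length adapters, expect a library peak near 300 bp and a smaller one around 460 bp, which is the same bump carried through. A sharp peak at 120 to 150 bp is adapter dimer and calls for another bead cleanup.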